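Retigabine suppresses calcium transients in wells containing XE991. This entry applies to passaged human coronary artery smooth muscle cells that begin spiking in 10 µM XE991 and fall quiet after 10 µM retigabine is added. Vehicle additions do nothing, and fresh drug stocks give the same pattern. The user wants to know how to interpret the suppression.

A likely cause is enhancement of Kv7 current that was never blocked. This XE991 dose eliminates most Kv7.4 current, with little recovery in retigabine. It spares something like half the current of Kv7.5-containing channels, which retigabine can drive above the untreated level. Fresh stocks cannot correct that difference, and strong spiking can occur well short of full block. Establish the depth of block before recording an off-target effect.

1. Determine which subunits dominate at the passage you use. Rely on quantitative PCR, backed by immunostaining, without comparing intensity across antibodies. Abundant Kv7.5 makes rescue plausible. Mostly Kv7.4 makes it unlikely, and Kv7.1 is not activated by retigabine.

2. Calculate the spared fraction, u = 1/(1 + [XE991]/IC50). The IC50 is about 60 µM for Kv7.5 and 1–5 µM for Kv7.1–7.4. For Kv7.5 at 10 µM, the equation gives 0.86, but expect nearer 0.6 in practice and favor a direct measurement.

3. Scale u by the factor by which retigabine increases current at the voltage of interest. As a rough rule, a result close to one or higher predicts reversal through the channel.

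4. Confirm this by voltage clamp, which is the most informative check. With Iv for vehicle, Ix for blocker, and Ir for blocker plus opener, recovery equals (Ir − Ix)/(Iv − Ix). One indicates complete restoration. Run Kv7.4 in parallel. A recombinant Kv7.5 control expresses poorly and may require Kv7.3.

5. Monitor voltage and calcium in intact cells. Look for repolarization when the transients cease, and for weaker suppression under deeper block. If suppression continues once the current is shown to be almost abolished, investigate other targets, including calcium channels.

This explanation rests on transfected heteromers held at −20 mV and does not rule out additional drug actions. Evidence across laboratories is inconsistent, so confirm it for your culture.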